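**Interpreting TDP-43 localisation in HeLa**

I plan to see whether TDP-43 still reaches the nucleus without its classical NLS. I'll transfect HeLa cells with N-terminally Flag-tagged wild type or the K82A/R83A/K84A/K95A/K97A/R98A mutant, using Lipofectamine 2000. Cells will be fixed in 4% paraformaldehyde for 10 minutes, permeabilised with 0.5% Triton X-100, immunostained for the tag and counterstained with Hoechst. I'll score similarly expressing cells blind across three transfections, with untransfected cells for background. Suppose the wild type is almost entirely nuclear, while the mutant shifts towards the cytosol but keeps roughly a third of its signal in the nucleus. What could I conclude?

Each addition deserves a check for whether it could put signal in the nucleus. Flag adds about 1 kDa and is strongly acidic, unlike the basic clusters that importin alpha recognises. It would have to supply substantial import or retention to account for a third of the protein, which is implausible, and both constructs carry it.

Paraformaldehyde followed by Triton could extract some soluble cytosolic protein and inflate the nuclear share. However, ten minutes at 4% normally retains an RNA-binding protein well, and this could not create nuclear signal from nothing. Lipofection and overexpression can cause stress or aggregation, but comparing similarly expressing cells limits that influence, while untransfected cells account for antibody background.

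The host cell also supplies endogenous TDP-43, with which the mutant can associate through its N-terminal domain. That could carry some inward, although it would be a real route of entry and affects only the mechanistic interpretation.

The result supports the conclusion that the classical NLS drives efficient nuclear accumulation but is not essential for some TDP-43 to reach the nucleus in these cells. Diffusion of the roughly 44 kDa protein followed by retention on nuclear RNA, transport with a partner, or another import pathway could explain the remainder, and these images do not distinguish them.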